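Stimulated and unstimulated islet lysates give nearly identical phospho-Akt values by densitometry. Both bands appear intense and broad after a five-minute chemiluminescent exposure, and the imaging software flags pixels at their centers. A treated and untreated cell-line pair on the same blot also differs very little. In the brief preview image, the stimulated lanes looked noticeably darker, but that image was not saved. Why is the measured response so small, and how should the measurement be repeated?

The exposure is saturated. Flagged pixels have reached the detector's limit, so stronger bands cannot register proportionally higher. The compressed cell-line response and the preview both suggest a real difference, but this image cannot be used to quantify it.

Rinse the membrane, add fresh substrate, and save a series of exposures from about one to 60 seconds. Measure the longest with no flagged pixels, using raw files and local background subtraction, and normalize to equally unsaturated total Akt.

If bands saturate immediately or develop hollow centers, rerun with a quarter of the protein and more dilute secondary antibody, or use fluorescent detection. Include a twofold dilution series of stimulated lysate to confirm linearity. Only if the cell-line pair then separates and the islets do not should you revisit the islet stimulation.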